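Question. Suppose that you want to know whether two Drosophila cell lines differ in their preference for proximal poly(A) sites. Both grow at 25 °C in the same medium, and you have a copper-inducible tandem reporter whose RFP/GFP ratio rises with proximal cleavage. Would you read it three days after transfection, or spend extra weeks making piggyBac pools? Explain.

Model answer. The quicker option compares cell types using DNA outside their chromosomes. A gene supplied this way can be processed more similarly in two hosts than their own genes are, for reasons that remain unknown. Here, that would shrink the gap in RFP/GFP and suggest a shared preference where none exists. The evidence is thin, so its extension to fly cells is only a suspicion.

I would choose the pools, because transient poly(A) reporters can conceal differences between lines even while ranking sites and sensing inhibitors correctly, and integration can recover them. I would make three independent pools per line and construct, select until free plasmid has cleared, and subtract each line's log2(RFP/GFP) for a control lacking the proximal site. Endogenous isoform ratios, measured by RT-qPCR across several genes, should then agree in direction.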